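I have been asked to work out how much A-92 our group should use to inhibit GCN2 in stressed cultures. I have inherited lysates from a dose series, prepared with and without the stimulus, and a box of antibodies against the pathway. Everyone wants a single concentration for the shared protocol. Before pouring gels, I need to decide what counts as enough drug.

GCN2 can keep its Thr899 autophosphorylation at A-92 doses that already stop it phosphorylating eIF2α. If I wait for that band to fade, I might call the compound inactive or add enough to stress the cells myself. I will therefore quantify Ser51-phosphorylated eIF2α over total eIF2α. Enough means the smallest dose that prevents the stimulus from raising this ratio and does not raise it in unstimulated cultures. A lingering Thr899 band won't change my decision. Not every lab sees this split, so I should test my choice against a GCN2 knockdown.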